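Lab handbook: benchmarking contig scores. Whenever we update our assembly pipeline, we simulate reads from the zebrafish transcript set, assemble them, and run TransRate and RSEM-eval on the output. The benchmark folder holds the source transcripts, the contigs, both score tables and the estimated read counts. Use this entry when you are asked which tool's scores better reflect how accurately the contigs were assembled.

Always run the comparison both with and without bottom-scored contigs. These tools share out multimapping reads probabilistically, so an accurate contig can lose all its reads to a longer one that contains it. One overall correlation mixes this redundancy penalty with the grading of everything else, and the penalty can decide the ranking.

1. Pair contigs with transcripts by reciprocal best alignment. Tally unmatched contigs separately, because a missing hit does not prove an error.

2. Compute accuracy as F = 2PR/(P + R), where P is correct bases over contig length and R is correct bases over transcript length. This rewards both correctness and completeness.

3. Plot each score against F. A stripe of bottom scores reaching high accuracy is the warning sign. If few contigs sit at the bottom, expect the split to matter little.

4. Flag contigs at TransRate's minimum and those with RSEM-eval impact scores at or below zero. Check the latter rule against assigned reads, since it is only a starting definition. Clamp scores only in plots, because clamping alters ranks.

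5. Confirm that accurate flagged contigs have almost no reads and lie within other contigs, since real misassemblies also score badly.

6. Calculate both Spearman correlations on all matched contigs, averaging tied ranks. This describes the scores as delivered.

7. Drop contigs flagged by either tool and recalculate. This judges both tools on the same read-supported rows.

8. Report the analyses together, each with its contig count, both correlations, and their difference with a paired bootstrap interval. Include the flagging rules and each tool's flagged count. Never show only the filtered analysis, because it selects on the scores under test.

9. Name a winner only when the analyses agree. Otherwise, write that the ranking depends on bottom-scored contigs. Repeat the procedure for each new assembler, since there is little evidence that rankings carry over.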